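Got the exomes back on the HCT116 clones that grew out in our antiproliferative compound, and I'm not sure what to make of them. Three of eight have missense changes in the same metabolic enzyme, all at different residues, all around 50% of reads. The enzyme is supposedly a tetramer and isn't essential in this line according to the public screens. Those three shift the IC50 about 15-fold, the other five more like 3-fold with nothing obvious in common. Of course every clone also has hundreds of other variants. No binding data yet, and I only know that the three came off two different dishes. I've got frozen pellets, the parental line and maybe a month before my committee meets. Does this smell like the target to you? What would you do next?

Yes, it's a good target candidate. Three different alleles in the most resistant clones are persuasive, even in mismatch repair deficient HCT116, and different mutations mean independent events regardless of dish.

Since the enzyme is dispensable, my bet is that the compound makes it do something toxic, or that it converts your compound into the active species. Heterozygous mutations could then protect by poisoning the tetramer. Even a simple assembly defect might trap wild-type subunits in inactive complexes, so the residues needn't lie near a binding site. Ordinary inhibition with binding site resistance remains possible if your medium makes the enzyme essential.

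Knockout separates these best. Start this week with two or three Cas9 guides in parental pools, confirm protein loss, and run dose responses. Resistance supports toxic activation or prodrug conversion, whereas a growth defect resembling treatment supports inhibition. In parallel, express each mutant in parental cells alongside wild type and empty vector. Aim for at least the endogenous level during treatment, since poisoning depends on the mutant's share of subunits. Transferred resistance would be your strongest committee slide, with knock-ins as the fallback if expression is inconclusive.

Meanwhile, use the pellets to confirm the variants in cDNA and blot for the enzyme, and map the residues onto a structure, looking for a shared pocket or interface. If knockout protects, LC-MS for compound conversion and pathway metabolites comes next. A cellular thermal shift could add binding evidence, though a negative means little.

Park the other five, which may reflect efflux or adaptation.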